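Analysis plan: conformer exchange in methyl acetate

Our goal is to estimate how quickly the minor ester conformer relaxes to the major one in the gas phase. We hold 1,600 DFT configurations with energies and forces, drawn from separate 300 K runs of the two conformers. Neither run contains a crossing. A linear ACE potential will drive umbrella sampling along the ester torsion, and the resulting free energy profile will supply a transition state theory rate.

The rate depends exponentially on a barrier absent from our data, so the central decision is the energy reference. ACE interactions vanish for separated atoms. Centering on the training mean therefore assigns loose atoms the stability of the ester, and the resulting fit can slope downward where the barrier belongs, even with every bond intact. Umbrella sampling would faithfully converge on that wrong profile. We will anchor the model to isolated atoms, accepting slightly worse test errors.

1. We will calculate E0 for triplet carbon, triplet oxygen and doublet hydrogen with the training DFT settings.
2. We will form E_bind = E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. Values should be several negative eV per atom and will remain uncentered.
3. We will fix the one-body terms at E0 and fit energies and forces jointly, with no intercept. Software that subtracts E0 internally will receive raw totals.
4. The many-body basis will have an inner cutoff against short-range oscillations, and a low-degree pair basis will supply repulsion.
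5. We will minimize ‖Ψc − t‖² + λ‖Γc‖², with weighted design matrix Ψ, coefficients c and weighted targets t. The diagonal matrix Γ penalizes roughness through Σ(n^p + l^p) over each function's radial and angular indices.
6. We will select λ and p using validation errors together with DFT torsion and stretch scans reaching past the sampled range. Removing false dips justifies somewhat larger force errors.
7. We will check fresh scans, run the model at 300 K and recompute snapshots with DFT, including some from the barrier windows.

Support for this reference choice is narrow, and it does not guarantee an accurate barrier height. If the final checks disagree with DFT, we will add barrier configurations and refit before reporting a rate.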